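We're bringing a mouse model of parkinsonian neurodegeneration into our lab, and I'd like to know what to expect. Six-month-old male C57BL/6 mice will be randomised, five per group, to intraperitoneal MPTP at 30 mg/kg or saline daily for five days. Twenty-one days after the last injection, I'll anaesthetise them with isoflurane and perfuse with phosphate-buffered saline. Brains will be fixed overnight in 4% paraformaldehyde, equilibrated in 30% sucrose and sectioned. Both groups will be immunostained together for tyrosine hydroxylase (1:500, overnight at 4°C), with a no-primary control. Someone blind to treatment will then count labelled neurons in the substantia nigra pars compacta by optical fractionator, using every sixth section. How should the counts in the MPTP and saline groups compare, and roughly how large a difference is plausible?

Let's trace what produces the count. MPTP is converted to MPP+, which enters dopamine neurons through their transporter and inhibits mitochondrial complex I. Adult male C57BL/6 mice are susceptible, and this five-day schedule normally gives a partial nigral lesion.

We count a neuron only if it stains, so could injured survivors simply have lost their tyrosine hydroxylase? That matters most in the first days after dosing. By day 21, cell death has largely run its course and much of the temporary suppression has eased. The fractionator also counts a faint cell the same as a dark one. To explain the whole difference, roughly a third of the neurons would have to remain alive yet undetectable for three weeks. Some may, modestly inflating the apparent loss, but they are unlikely to account for it all. A Nissl count would separate the two if we need an exact figure for cell death.

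We should therefore expect clearly fewer labelled neurons after MPTP, roughly 30–40% fewer, with about 20–50% plausible in a new laboratory. As a rough illustration, if saline mice have 5,000–6,000 per side, treated mice might have 3,000–4,000. We would report that as a loss of tyrosine hydroxylase-positive neurons.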